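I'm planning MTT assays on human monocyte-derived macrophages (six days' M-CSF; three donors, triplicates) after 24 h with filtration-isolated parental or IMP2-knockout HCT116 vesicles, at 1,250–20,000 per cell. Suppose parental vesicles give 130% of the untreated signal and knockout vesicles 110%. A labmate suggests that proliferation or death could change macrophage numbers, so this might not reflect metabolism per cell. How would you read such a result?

MTT signal reflects both the number of viable cells and the reducing activity of each, so the labmate's suggestion is possible in principle. What matters is how far numbers could move in 24 hours.

Proliferation would have to supply 30% more cells than in untreated wells, and about 18% more with parental than with knockout vesicles. After six days in M-CSF, human monocyte-derived macrophages divide little, and recruiting that many through a full cycle within a day is unlikely.

Vesicle-induced death would lower the signal, yet both treatments raise it. Improved survival could explain 130% only if untreated wells lost nearly a quarter of their cells and parental vesicles prevented all of that loss. Alternatively, knockout vesicles would have to stimulate equally while killing about 15% of the cells. Neither is likely in healthy, established macrophage cultures, and a nuclear count in parallel wells would readily reveal losses of that size.

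The most reasonable reading is that parental vesicles raise MTT-reducing activity per macrophage by about 30%, while vesicles from IMP2-knockout cells have a weaker effect of about 10%. Cell number probably contributes little. The result can be reported as increased metabolic activity measured by MTT, without assigning it specifically to glycolysis or mitochondrial respiration.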